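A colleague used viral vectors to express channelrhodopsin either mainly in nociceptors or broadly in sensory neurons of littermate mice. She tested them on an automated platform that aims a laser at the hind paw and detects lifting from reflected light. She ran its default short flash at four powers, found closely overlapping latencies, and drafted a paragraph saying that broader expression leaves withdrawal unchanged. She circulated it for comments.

Light-evoked withdrawal latency reflects the time course of the light as well as the neurons expressing the opsin. A laser flash recruits afferents almost simultaneously, whatever the route of gene delivery. Groups that match under this condition may diverge when light builds gradually, so the draft currently supports a claim about flashes only.

I recommend reprogramming the laser. Hold its spot size constant and verify with a meter that output follows I(t) = Imax × t/T, where T is 15 s. In a pilot, adjust Imax until the quicker group lifts after about 1–2 s, and retain that value for everyone.

Establish individual 50% thresholds from five 100 ms pulses at each of five intensities, beginning low. Follow with three pulses at each of several higher levels, counterbalanced with seven or more ramps per animal. Record ramps from start to finish and have lifting shut off the laser. Rest the mice for at least two minutes between trials while filming licking and guarding, since a delayed lift does not establish reduced pain.

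The central analysis should ask both how late and how repeatable each mouse's ramp response is. Calculate its median and coefficient of variation (SD/mean), and compare groups using one value of each per animal. Pooling trials would confuse erratic individuals with differences between individuals. Report nonresponses and censor them at the cutoff. Show cumulative distributions by waveform with animals identified. For flashes, divide the histogram at its trough, around 75 ms, and give fast and slow proportions and latencies separately.

Before interpreting late lifts, confirm on video that the beam remained on the paw, inspect trial order for drift, and expose opsin-negative littermates to complete ramps to test for heating.

These settings are provisional and rest on little evidence. Her groups may still match, and opsin desensitization could contribute to any delay.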